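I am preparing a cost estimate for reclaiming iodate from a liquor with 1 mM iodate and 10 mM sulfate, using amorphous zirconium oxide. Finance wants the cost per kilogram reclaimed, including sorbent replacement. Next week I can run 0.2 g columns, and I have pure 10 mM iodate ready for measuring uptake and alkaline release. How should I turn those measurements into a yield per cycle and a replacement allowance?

Most people would multiply pure-solution uptake by recovery and charge the unstripped fraction as capacity lost every cycle. That would overstate your yield badly, since the capacity in your liquor is about ten times smaller. It would also budget for a residue of a tenth to a fifth, when feeds like yours usually leave none.

Get the inputs from the liquor instead. Load it at its own pH until effluent iodate equals the feed, rinse with about 15 mL of water, and strip to exhaustion with 0.1 M NaOH. Take bound iodate as input minus effluent and rinse, and recovery as stripped over bound. Full recovery is not assured in a real liquor, so check any gap against iodine on the solid. Before each reload, wash, pass 0.1 M HCl until its pH comes through unchanged, and rinse briefly.

Run about four cycles, costing the first separately because it may be poorer. Four cycles cannot establish lifetime, so show replacement as an assumed range. Divide your cost per cycle by the later-cycle stripped yield, scaled to the plant bed.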